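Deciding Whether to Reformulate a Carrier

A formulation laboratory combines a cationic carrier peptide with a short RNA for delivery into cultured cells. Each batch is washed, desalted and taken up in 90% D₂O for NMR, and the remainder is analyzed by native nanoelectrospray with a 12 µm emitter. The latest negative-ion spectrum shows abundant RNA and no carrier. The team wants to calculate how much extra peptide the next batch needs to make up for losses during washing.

No washing loss has yet been demonstrated. D₂O can nearly eliminate a peptide's negative-ion signal while leaving that of RNA intact, apparently because heavy sodium adduction scatters the peptide over many weak peaks. Positive charge is not a sufficient explanation, since basic peptides can give strong anion signals from H₂O. Desalted samples remain vulnerable, and adding salt to H₂O is no substitute for changing the solvent.

1. Prepare aliquots of one batch in H₂O and in about 10, 25, 50 and 90% D₂O, with identical concentrations and emitter sizes. The H₂O aliquot matters most, because a carrier that appears there was present all along.

2. Spray each aliquot in both polarities from the same emitter, leaving the tuning alone. Replicate every condition.

3. For each component and polarity, calculate the loss as the strongest peak's signal-to-noise in H₂O divided by that in D₂O. If the peak disappears, report a lower bound.

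4. Count the sodium adducts, which lie about 22/z apart, or 21/z where sodium replaces deuterium. Growing adduction together with a much greater loss in negative mode indicates suppression by the solvent. A modest loss in both polarities may simply reflect isotope broadening.

5. Attempt a rescue with emitters of about 1 µm. Ammonium acetate also helps, as does in-source activation at around 100 V, depending on the instrument. Activation can separate carrier from RNA, and none of these measures should be expected to restore the full signal.

6. List the components using both solvents and both polarities, but measure their ratio independently, for example by quantitative NMR. Even H₂O spectra are biased, because peptide can hide RNA.

Increase the peptide in the recipe only if that independent ratio falls short of the target. Evidence for the suppression comes from a handful of analytes, mostly in unbuffered water, and weaker effects are expected with ammonium buffers or fine tips. Treat the calculated losses as a diagnosis for this formulation, and never as correction factors.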